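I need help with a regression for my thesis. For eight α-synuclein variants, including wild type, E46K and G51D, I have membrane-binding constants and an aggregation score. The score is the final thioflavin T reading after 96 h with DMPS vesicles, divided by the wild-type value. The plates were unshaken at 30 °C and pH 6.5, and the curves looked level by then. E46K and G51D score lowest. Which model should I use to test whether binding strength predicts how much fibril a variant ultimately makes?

Replace the score before fitting anything, because your lowest variants could become your highest. Under these conditions, G51D can wait over a week before rising, and E46K can climb in stages separated by convincing plateaus. By 400 h, either may be dozens of times brighter than wild type. Your regression could even change sign.

First, repeat the panel for a minimum of 400 h, with the reader reserved for 600 h. Seal the nonbinding plates with foil, include 0.01% sodium azide, and set the wild-type plateau below 1% of detector capacity.

Second, track structure regardless of what the dye shows. Collect circular dichroism at 0, 200, 400 and 600 h, with electron micrographs at the last three times. Confirm late increases with independently purified protein.

Third, measure soluble protein at those times, since a fiftyfold brightness gap can accompany only about double the β-sheet. Calculate the converted fraction as 1 − soluble/total, using a freshly mixed control to account for vesicle-bound protein.

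Finally, regress that fraction on the logarithm of the binding constant at each time. Flag variants that are still changing, as even 600 h does not guarantee completion.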